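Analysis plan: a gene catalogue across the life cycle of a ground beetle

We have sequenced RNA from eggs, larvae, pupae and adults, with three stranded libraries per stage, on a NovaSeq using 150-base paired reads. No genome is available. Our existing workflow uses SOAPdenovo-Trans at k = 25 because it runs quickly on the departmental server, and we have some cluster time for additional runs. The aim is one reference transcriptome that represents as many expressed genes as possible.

**1. Assembler.** Read cleaning will be matched to the assembler. The customary light trim slightly benefits Trinity and Trans-ABySS, but can roughly halve BUSCO recovery in our workflow, possibly because residual errors or adapters disrupt the graph. Trinity will be the default for the final reference unless SOAPdenovo-Trans performs as well.

**2. Correction.** Raw reads will pass through Rcorrector, which generally improves completeness but does not replace trimming. We will retain the originals for any variant analysis.

**3. Trimming.** This is the critical step for SOAPdenovo-Trans. Its input will be processed in Trimmomatic with adapter clipping followed by SLIDINGWINDOW:4:15 and MINLEN:30. Losing around a quarter of the reads will not justify loosening these settings. Trinity will receive lightly trimmed reads.

**4. K-mer size.** We will also assemble the strictly filtered reads with SOAPdenovo-Trans at k = 21 and with multiple k-mers, since either can match or exceed Trinity's completeness. The multiple k-mer assembly will be checked for reduced contiguity and accuracy.

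**5. Combining libraries.** All stages will contribute, to increase gene recovery. We will build one pooled assembly and another by assembling libraries separately, then merging and clustering the transcripts. Pooling can lose genes and merging can leave redundancy, so complete and duplicated BUSCO counts will decide between them.

**6. Validation.** Support for these settings comes from a narrow range of plant data with shorter reads, and Q15 is not a proven optimum. We will run our chosen assembler on the same libraries under both trimming regimes, comparing BUSCO recovery, complete open reading frames and the fraction of reads mapping back. If all three are low, especially with raised GC content, we will check for adapters and trim more strictly before ordering more sequencing.

**7. Later expression counts.** Quantification will use lightly trimmed reads, because more reads then map.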